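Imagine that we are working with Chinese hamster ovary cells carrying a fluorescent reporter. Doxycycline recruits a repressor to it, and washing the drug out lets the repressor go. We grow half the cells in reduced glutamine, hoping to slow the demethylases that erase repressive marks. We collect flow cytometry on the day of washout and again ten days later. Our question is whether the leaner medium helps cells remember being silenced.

Your first instinct is probably to count dark cells on day ten, perhaps dividing by the count at washout. But what if the medium changed how well they were silenced to begin with?

Fission yeast gives us reason to ask. Reducing glucose signaling lowers the anti-silencing protein Epe1 and increases spreading at a native boundary. Yet it weakens a tethered reporter's silencing before release, which deleting Epe1 does not. The evidence is slim, and hamster cells may behave differently, so we look.

Take the washout-day samples. Set your gate at the 99th percentile of reporter-free cells, and lay both complete distributions over an unsilenced control. Do the two media match? Then divide the final off fraction by the initial fraction, and compare at equal doublings too, because hungry cells divide slowly.

If they don't match, report altered initial silencing and leave memory undecided. Division adjusts how many cells were dark, but it cannot adjust the chromatin they carried. A poorly silenced cell can brighten early with its inheritance machinery working perfectly.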